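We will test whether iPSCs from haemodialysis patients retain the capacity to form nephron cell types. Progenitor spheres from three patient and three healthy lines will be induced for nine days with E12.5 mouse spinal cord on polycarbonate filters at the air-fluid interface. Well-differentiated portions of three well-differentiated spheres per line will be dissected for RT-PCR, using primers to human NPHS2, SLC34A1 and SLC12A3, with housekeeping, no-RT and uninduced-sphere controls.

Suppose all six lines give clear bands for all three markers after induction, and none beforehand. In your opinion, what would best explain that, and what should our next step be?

The best explanation is that both patient and healthy lines have formed cells of the podocyte (NPHS2), proximal tubule (SLC34A1) and distal tubule (SLC12A3) lineages. The next step is to immunostain sections for podocin or nephrin, proximal markers such as LTL and megalin, and NCC, to confirm that the proteins lie in organised glomerular and tubular structures.

Some mouse spinal cord could come along in the dissection, but to explain the bands it would have to express all three kidney genes at appreciable levels, and those transcripts would have to amplify with human primers. Embryonic spinal cord is not a meaningful source of these transcripts, so carryover is not a credible explanation. The negative uninduced spheres show that expression follows induction, and clean no-RT controls exclude genomic DNA.

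Choosing well-differentiated portions suits the question of whether the capacity is retained, and all three patient lines pass that test. If you also want to claim equal efficiency, score unselected spheres and run qPCR on whole ones, treating each line as a biological replicate.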